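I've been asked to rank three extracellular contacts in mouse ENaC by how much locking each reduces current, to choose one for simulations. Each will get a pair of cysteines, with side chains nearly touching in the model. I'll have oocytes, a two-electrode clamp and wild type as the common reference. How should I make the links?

Reach is everyone's first concern, but residues this close shouldn't need spacer crosslinkers. What bothers me is having one reference for samples with different opportunities to react. Whatever a reagent does on the side gets booked to its official job. Mirin, meant to stop degradation of reversed DNA forks, may also help them form, so its rescue can exaggerate degradation. My oxidant could similarly both join cysteines and damage them individually. The winning contact might merely contain the most vulnerable thiol.

With peroxide that is a real possibility: one unpaired cysteine can confer strong, DTT-resistant inhibition that wild-type normalization leaves in. I'll begin with about 40 seconds of 1 µM copper sulfate, which can link a pair while leaving controls alone. It's established at only one site, so every contact needs both single mutants alongside wild type. I'll rank only effects that require both cysteines, remain after washout and reverse with 10 mM DTT.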